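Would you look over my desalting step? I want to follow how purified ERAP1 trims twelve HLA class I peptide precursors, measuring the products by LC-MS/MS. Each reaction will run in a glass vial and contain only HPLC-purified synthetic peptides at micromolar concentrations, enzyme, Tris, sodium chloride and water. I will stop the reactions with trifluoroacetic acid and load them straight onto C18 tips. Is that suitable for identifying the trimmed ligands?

Yes, C18 suits this experiment. It causes trouble when HLA peptides come with detergents or polymers, as in pulldowns from detergent lysates, because it carries those contaminants into the run, where they suppress peptide signal. Your reactions contain only purified peptides, enzyme and simple salts, so there is nothing of that kind to carry over. Your trifluoroacetic acid quench also provides the usual conditions for good peptide binding. Load the acidified reactions on C18, wash away the salts, elute with aqueous acetonitrile and run your trimming series as planned.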